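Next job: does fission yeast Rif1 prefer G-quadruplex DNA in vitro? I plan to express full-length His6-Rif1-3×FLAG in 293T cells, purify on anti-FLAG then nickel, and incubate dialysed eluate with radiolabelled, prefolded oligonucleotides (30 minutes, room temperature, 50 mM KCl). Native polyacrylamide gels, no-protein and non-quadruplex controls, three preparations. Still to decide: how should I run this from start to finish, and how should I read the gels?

A preference is a comparison between DNAs offered the same protein, so the question is which errors cancel. Terminal tags could disturb Rif1, but these are short additions to a protein of about 1,400 residues. Partial inactivation would weaken binding to all probes alike. Inventing a preference would require a new selective binding site, which is unlikely, so the tags can stay.

Probe differences do not cancel. A quadruplex and an arbitrary control can differ in length, guanine content and labelling efficiency as well as shape. A length-matched mutant with interrupted G-tracts, ideally joined by a 7-deazaguanine version, isolates structure. Measuring the fraction bound within each lane removes labelling differences.

Co-purifying human quadruplex-binding proteins would not cancel either. Two affinity steps make a dominant contaminant unlikely, and an anti-FLAG supershift can confirm that the complex contains Rif1.

The plan is sound. Harvest about 48 hours after transfection, purify cold with protease inhibitors and high-salt washes, elute with FLAG peptide and then imidazole, and dialyse into 50 mM KCl buffer. Check integrity and concentration by SDS-PAGE. Heat the probes to 95 °C in KCl, cool slowly, and confirm folding by circular dichroism or dimethyl sulfate protection. Titrate roughly 0.1 to 100 nM protein, as yield allows, against about 0.1 nM probe for the planned 30 minutes. Run cool 4 to 6% gels with 10 to 50 mM KCl in both gel and buffer, then phosphorimage.

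Read each probe against its own no-protein lane, since quadruplexes can form slow bands unaided, and score material stuck in wells separately. Rif1 prefers quadruplexes if, across the three preparations, they shift at clearly lower protein concentrations than single-stranded and duplex controls, and unlabelled quadruplex competes better than unlabelled mutant.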